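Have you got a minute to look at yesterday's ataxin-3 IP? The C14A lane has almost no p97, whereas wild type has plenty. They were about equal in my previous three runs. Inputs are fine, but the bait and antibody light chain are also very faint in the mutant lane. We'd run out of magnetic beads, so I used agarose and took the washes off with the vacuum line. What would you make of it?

You most likely sucked up the beads from the C14A tube. The light chain comes from the antibody you added, so losing it along with bait and p97 points to bead loss, and loose agarose pellets vanish easily up a vacuum line. I'd trust your three earlier runs and leave this one out of any quantification.

Repeat both IPs side by side, with magnetic beads if they've arrived. Otherwise:

- Use 20 to 30 µl of packed agarose, dispensed from well-mixed slurry with a cut tip.
- Spin at 1,000 g for a minute and pipette off the washes, leaving about 50 µl behind.
- Remove the last wash with a gel-loading tip, and compare pellets before eluting.

Once the light chains match, I'd expect p97 relative to bait to match too.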